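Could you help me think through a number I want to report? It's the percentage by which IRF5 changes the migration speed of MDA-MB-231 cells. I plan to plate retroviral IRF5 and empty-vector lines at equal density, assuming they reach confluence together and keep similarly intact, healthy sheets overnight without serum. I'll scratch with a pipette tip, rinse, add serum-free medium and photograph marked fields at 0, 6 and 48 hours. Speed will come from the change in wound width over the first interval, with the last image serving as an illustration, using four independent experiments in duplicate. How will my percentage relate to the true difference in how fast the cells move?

A scratch narrows as cells at both edges move into the gap, so the average edge speed is the decrease in width divided by twice the elapsed time. Cell division can also help fill the gap, which is worth considering because IRF5 could affect growth.

For division to distort your comparison, though, the lines would need to add substantially different numbers of cells during the measurement. MDA-MB-231 cells double roughly every 25 to 35 hours in serum, so six hours would add only about 15% even at full growth. Confluent, serum-starved sheets will add much less, and only the difference between the lines counts. Growth could well affect the 48-hour image, but that is outside your calculation.

With equally dense, healthy sheets, your percentage should therefore be a good estimate of the true difference in migration speed under these serum-free conditions. Average the duplicates, calculate 100 × (IRF5 speed − control speed) / control speed for each experiment, and report the mean and confidence interval with n = 4.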